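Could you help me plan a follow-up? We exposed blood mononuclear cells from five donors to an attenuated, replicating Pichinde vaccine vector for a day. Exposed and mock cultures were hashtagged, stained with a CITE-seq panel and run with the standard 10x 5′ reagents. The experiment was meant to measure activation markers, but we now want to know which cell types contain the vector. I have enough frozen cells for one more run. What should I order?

Order nothing yet, because your gene expression libraries probably hold the answer. Pichinde RNAs have no poly(A) tails, which makes custom primers seem necessary, but the kit's oligo-dT captures them anyway.

Add the vector's NP, GP, L, Z and transgene coding sequences to the human reference as genes, and realign. After demultiplexing, calculate the fraction of cells with any vector count for each donor and cell type. Expect very roughly a third of monocytes, depending on dose. Check mocks, exposed lymphocytes and empty droplets for background. Consider custom primers only if signal stays poor despite independent evidence of infection.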